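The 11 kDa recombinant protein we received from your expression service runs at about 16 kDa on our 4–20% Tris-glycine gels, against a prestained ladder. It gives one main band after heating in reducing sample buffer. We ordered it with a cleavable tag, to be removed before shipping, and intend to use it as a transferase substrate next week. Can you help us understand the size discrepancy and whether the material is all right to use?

The protein is probably fine, since small proteins, especially acidic ones, often run several kDa high, and prestained ladders are approximate. However, a retained tag could give the same shift, so please check before next week.

1. Send us the batch number so we can check the cleavage record and whether 11 kDa excludes the tag.
2. Ask us for an intact mass, or submit about 10 µg locally. This is the decisive test, and a match to the untagged mass means you can go ahead.
3. If that would take too long, run an anti-tag blot with a tagged positive control. A strongly reacting main band indicates a retained tag, in which case we should recleave or replace the material.

Meanwhile, try a small transferase reaction alongside a no-enzyme control, as even tagged protein often works as a substrate.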